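Fura-2 imaging is meant to track calcium while cancelling dye fading, by dividing signals excited at two wavelengths. But the signals can fade at different rates. The ratio then drifts, and downward drift makes peaks look smaller and recovery faster.

Exon arrays detect splicing by subtracting a gene's expression change from each exon's change. If the algorithm for genes exaggerates changes relative to the one for exons, exons in rising genes falsely appear skipped.

Both corrections fail because the reference responds differently than assumed.

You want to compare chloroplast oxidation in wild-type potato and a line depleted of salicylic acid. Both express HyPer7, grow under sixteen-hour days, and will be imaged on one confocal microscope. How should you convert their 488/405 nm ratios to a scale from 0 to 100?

Any such scale needs reference points, and if these respond to the groups being compared, they manufacture differences.

| Case | Reference | Distortion |
|---|---|---|
| Calcium | Second wavelength | False recovery rate |
| Splicing | Gene change | False skipping |
| Potato | Minimum set with the reductant dithiothreitol (DTT) | Understated oxidation, if the minimum rises |

Here the fault would be biological, so changing the curve fit or algorithm won't repair it. DTT can oxidise cytosolic and plasmodesmal HyPer7 in salicylic-acid-depleted *Nicotiana benthamiana*, probably through induced peroxide. That reversal isn't known in chloroplasts or in potato, so yours need checking.

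- Compare 10 mM DTT with mock at three minutes in each genotype, rejecting it unless the ratio falls.
- Test chloroplast-targeted ascorbate peroxidase alone against an enzyme-free control. Take the lowest reproducible minimum.
- Measure maxima with 10 mM peroxide, without added enzyme.
- If a genotype lacks a valid minimum but maxima agree, use wild-type endpoints for both and say so.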